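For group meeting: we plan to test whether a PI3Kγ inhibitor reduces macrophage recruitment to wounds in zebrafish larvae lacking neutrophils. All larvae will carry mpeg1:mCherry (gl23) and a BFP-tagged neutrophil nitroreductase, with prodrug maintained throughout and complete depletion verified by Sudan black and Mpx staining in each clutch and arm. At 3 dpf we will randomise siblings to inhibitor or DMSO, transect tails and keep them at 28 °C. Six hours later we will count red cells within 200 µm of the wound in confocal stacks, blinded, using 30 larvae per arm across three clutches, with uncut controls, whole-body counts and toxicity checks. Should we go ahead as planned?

If the inhibitor lowers our wound counts, the most obvious rival explanation is that it acted on neutrophils, which depend on PI3Kγ and can influence the macrophages that follow them. That would require neutrophils to survive or return during the assay. We maintain the prodrug throughout and verify depletion in every clutch and arm with two stains that do not rely on the transgene, so that route is well covered.

Next we should ask whether a red cell really means a macrophage. The mpeg1 promoter also labels some B cells and other populations in older fish, but these should not contribute appreciably in a tail at 3 dpf. Our nitroreductase carries a blue tag, so dying neutrophils and their engulfed remains will not add red objects. Confocal stacks should let us separate neighbouring cells at the wound, and blinding protects the ambiguous calls.

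Ablation itself could alter the macrophages, because they clear the corpses and are exposed to prodrug. However, randomised siblings in both arms share that history, and our question is explicitly about larvae depleted of neutrophils. It would limit extrapolation to intact fish without undermining this comparison. The inhibitor might instead reduce macrophage numbers or sicken larvae in combination with the prodrug, but the whole-body counts and toxicity checks would reveal that, while uncut controls show any change in the resident tail population.

Finally, six hours at 28 °C falls within the period when macrophages accumulate, and they can respond directly to wound signals without neutrophils arriving first. We should therefore have a vehicle response large enough to reduce. Thirty larvae per arm across three clutches is reasonable for a moderate effect and lets us see whether the clutches agree, though a subtle reduction could escape us.

None of these possibilities exposes a gap, and we have good reason to expect an interpretable result. We will go ahead as planned.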